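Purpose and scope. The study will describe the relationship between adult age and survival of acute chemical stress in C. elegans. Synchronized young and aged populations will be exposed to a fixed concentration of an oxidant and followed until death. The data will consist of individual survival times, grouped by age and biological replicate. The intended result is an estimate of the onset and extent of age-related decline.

Reference age. The baseline will be the observed peak of resistance. Day 1 will not be assumed to be the maximum, because resistance can increase first. With juglone it can be highest near day 3 and lower on day 1 than on day 12, and with severe peroxide it can build until about day 10. Two endpoints could thus conceal a decline. Published directions are inconsistent, so dose and staging will be piloted locally.

Sampling. Staggered cohorts at days 1, 3, 5, 8 and 12 will share fresh plates from one batch and be scored hourly. Each age will have at least three biological replicates of twenty worms. Adults will receive 25 µM FUdR to prevent internal hatching, and early comparisons will be repeated without it.

Interpretation. Age rankings will be compared with those under chronic paraquat and heat. A reversal limited to one chemical will be considered specific to that assay. Unexpected rankings will be replicated before any cause is proposed, since both altered exposure and stronger defenses are plausible.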